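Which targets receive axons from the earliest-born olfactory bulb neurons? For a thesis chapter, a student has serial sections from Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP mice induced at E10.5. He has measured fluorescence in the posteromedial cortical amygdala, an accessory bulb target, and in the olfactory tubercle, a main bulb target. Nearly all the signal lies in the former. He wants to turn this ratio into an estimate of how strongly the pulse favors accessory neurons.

Let A and M be the numbers of tagged accessory and main mitral neurons, and let a and m be the target signal each contributes. Then

observed ratio = (A / M) × (a / m).

Reading fluorescence as tagging assumes that a equals m. This reporter barely displays main mitral axons, so m is tiny and even a mixed population appears accessory-specific. Averaging more mice leaves that factor untouched.

To examine m, make M large by inducing at E12.5, the peak of mitral tagging. Confirm recombination at both ages with the directly Cre-dependent nuclear reporter Tau-mGFP-nLacZ. If mitral axons remain faint at the peak, their absence at E10.5 cannot establish that M is small.

Next, change the reporter alone. Repeat E10.5 induction with ROSA26-TRE-mGFP, using identical drivers and dose. Main projections traceable to labeled bulb neurons, with local cells excluded as their source, reveal what the first reporter missed.

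Accessory neurons are indeed tagged earliest, but no established correction factor rescues this ratio. He should estimate the preference from nuclear counts, reporting both cells per layer length and each subtype's share of labeled cells.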